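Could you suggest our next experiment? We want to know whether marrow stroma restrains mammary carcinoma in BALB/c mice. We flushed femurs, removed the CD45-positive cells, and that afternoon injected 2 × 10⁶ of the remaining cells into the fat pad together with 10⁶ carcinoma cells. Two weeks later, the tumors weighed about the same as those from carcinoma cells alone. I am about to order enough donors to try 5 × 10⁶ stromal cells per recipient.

Go down to 10⁵ stromal cells first. Suppression by fresh marrow stroma can fade as you add more: it can be clear at one per ten tumor cells, slight at parity, and gone at your two per tumor cell.

Keep 10⁶ carcinoma cells and compare stromal ratios of 0, 0.1, 1, and 2, with about twelve mice each. Weigh tumors at two weeks, treating 0.1 versus zero as the primary comparison. This dose pattern rests on limited melanoma work, and results across laboratories are mixed, so confirm your best ratio in an independent experiment.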